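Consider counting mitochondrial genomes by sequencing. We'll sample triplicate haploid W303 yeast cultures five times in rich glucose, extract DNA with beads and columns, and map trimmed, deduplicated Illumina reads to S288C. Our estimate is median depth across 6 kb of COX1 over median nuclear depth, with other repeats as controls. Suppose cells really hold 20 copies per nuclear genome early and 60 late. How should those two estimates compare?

We expect the depth over a sequence to scale with its copy number, multiplied by how efficiently we recover and read it. Yeast mitochondrial DNA is very AT-rich, so we might worry that patchy coverage will spoil the count. However, the worst dropouts fall in the extremely AT-rich intergenic stretches, and we are measuring within COX1, where the composition is more moderate. Taking a median across 6 kb also keeps a few poorly covered patches from having much influence.

Some bias against that region may remain, but we are reading the same sequence with the same preparation at every time point. To distort the comparison, the bias would have to change substantially between early and late samples, and base composition stays the same as the culture grows. If, for illustration, we recovered COX1 at 80% of the nuclear efficiency, we would estimate 16 and 48 copies. Both would be a little low, with their ratio intact.

We should therefore find the late estimate about three times the early one.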